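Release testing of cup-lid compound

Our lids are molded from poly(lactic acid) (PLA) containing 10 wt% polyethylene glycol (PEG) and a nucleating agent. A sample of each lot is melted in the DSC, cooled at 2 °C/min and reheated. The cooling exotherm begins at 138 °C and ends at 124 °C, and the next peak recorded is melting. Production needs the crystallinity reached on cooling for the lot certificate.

1. Look at where crystallization ends, because this guides the reference enthalpy. When PEG-rich PLA crystallizes below 100 °C, the usual temperature rule points to α′ crystals although α may have formed, inflating crystallinity by roughly a third. This compound finishes above 120 °C, where PLA forms α with or without PEG. The usual assignment stands, so use α throughout.

2. Convert both scans to specific heat and take the compound's liquid heat capacity as the baseline, so that they share one reference.

3. Integrate the excess from the melt to each temperature and divide by the PLA mass fraction, since the additives contribute weight but no PLA crystals. Call the result H(T).

4. Divide the cooling H(T) by 45.7 + 0.74T − 0.0011T² J/g, with T in °C. Report the maximum, because the apparent fall on further cooling is attributed to rigid amorphous material.

5. Confirm that cooling and heating values of H agree just above the glass transition, which tests the baseline. Name the enthalpy calibration on the certificate, as others give higher percentages.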